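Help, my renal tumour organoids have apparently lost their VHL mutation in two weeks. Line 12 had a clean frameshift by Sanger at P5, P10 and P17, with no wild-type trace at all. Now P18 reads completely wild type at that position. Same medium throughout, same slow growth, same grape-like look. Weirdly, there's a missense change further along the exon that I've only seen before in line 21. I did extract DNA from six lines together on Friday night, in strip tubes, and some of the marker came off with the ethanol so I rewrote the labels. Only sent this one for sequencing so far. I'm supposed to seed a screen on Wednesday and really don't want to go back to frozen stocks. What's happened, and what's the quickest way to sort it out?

You almost certainly sequenced line 21's DNA after relabelling the tubes. Normal cell overgrowth wouldn't erase a pure frameshift in one passage or introduce that missense change. A culture swap is less likely, but needs excluding before the screen.

- Today, extract fresh DNA from the line 12 culture you plan to seed, on its own, and send it for rush Sanger sequencing.
- If the clean frameshift is back without the missense, seed on Wednesday.
- If you see line 21's variant or mixed peaks, hold the screen and STR profile both cultures. You only need to thaw if neither is pure line 12.

Keep expanding meanwhile. Discard all six of Friday's preps, since any could be mislabelled, and use ethanol-resistant labels for the replacements.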